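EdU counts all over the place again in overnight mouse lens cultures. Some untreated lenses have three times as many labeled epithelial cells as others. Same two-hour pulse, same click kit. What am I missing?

My first bet is where you're counting. EdU labeling concentrates in the germinative zone just anterior to the equator, so a small tilt can easily change counts threefold. Reimage your existing lenses in four quadrants at a fixed distance from the meridional rows, and report the percentage of nuclei labeled. If the spread collapses, that was it.

Otherwise, suspect dissection injury, which produces patches of labeling near nicks, then age differences or growth factor carryover from attached ciliary tissue and vitreous. Use cleanly dissected littermates and keep the interval from dissection to pulse constant. Uniformly faint signal suggests detection trouble, so make the click buffer additive fresh.

If it persists, pulse one lens immediately and its partner after culture. Scatter only in cultured lenses points to handling or medium.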